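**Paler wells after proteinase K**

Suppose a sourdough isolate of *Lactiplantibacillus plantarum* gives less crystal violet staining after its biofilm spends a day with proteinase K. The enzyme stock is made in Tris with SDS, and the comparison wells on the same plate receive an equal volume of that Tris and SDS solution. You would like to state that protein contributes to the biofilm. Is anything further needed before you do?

Accept the result and conclude that protein contributes. The enzyme is the only thing that differs between your wells, and the signal goes down.

**When this assay does mislead**

Trouble comes when a degrading treatment increases the colour. Two-day-old biofilms of another lactic acid bacterium, *Tetragenococcus halophilus*, grown in 6% salt, stain more heavily after a day with proteinase K from an SDS-containing stock than with Tris alone. Periodate darkens them too. Because crystal violet registers both how much stays attached and how much dye it holds, such an increase shows neither growth nor absence of the polymer. A control of plain Tris also leaves the enzyme's effect entangled with the detergent's.

Neither difficulty is present in your case. Both sets of wells contain the same SDS, and the protease wells are the paler ones.

**Completing the analysis**

1. Subtract the blank absorbance from every enzyme well and every buffer well, to remove background staining.
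2. Average the replicate wells for each condition, keeping each treatment with the control from its own plate.
3. Divide the corrected enzyme mean by the corrected buffer mean. This gives the fraction of control staining that remains.
4. If you want a percentage reduction, subtract that fraction from one and multiply by 100. Show the variation among replicates as you normally would.
5. Label the graph as crystal violet staining, since that is the quantity measured.
6. Give the full buffer recipe and the added volume in your methods, making clear that the controls contained detergent too.

**What to report**

There is no fault to correct. Write that proteinase K reduced staining relative to its identical enzyme-free buffer, indicating that protein contributes to this isolate's biofilm.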